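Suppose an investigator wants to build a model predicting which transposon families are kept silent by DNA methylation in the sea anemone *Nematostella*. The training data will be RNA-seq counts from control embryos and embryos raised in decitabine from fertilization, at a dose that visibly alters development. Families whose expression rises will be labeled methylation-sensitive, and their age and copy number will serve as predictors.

Such a model depends on its labels, and these labels assume that methylation fell. Altered development cannot establish that. Cytidine analogs such as decitabine are very toxic to early *Nematostella* yet leave most methylation in place, so the model could simply learn which families respond to injury.

The appropriate inhibitor in this animal is GSK-3484862. A 25-hour exposure at 5 µM, begun at fertilization, reduces methylation to about one sixth without affecting morphology or survival.

First compare it with other compounds, including zebularine, across doses and against solvent controls, recording development and survival. Then quantify methylation in replicate batches by shallow enzymatic methyl sequencing, checking conversion with methylated and unmethylated spike-ins. For control level C and treated level T, report both C − T and (C − T)/C. Repeat this on the batches supplying RNA. Finally, confirm that responding families were methylated in controls, and look for independent support from genetic disruption.

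The investigator should drop the decitabine design and train the model on normally developing embryos with a verified loss.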